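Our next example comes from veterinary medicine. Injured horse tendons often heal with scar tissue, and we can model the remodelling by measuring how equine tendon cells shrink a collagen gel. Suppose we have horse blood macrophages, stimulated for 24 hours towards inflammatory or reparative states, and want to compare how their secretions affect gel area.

Washing before collection removes the stimulants, but it can also discard the early inflammatory cytokines, making both states look alike. That timing is uncertain in horses, so measure the medium from both the first and second days.

If the distinguishing signals fade, recreate each first-day profile with recombinant equine proteins, omitting the stimulants, which can alter compaction themselves. Then restore the stimulants in a parallel group and confirm that those gels shrink like gels given the real first-day medium. Only then compare the stimulant-free preparations, remembering that they represent just the proteins you included.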